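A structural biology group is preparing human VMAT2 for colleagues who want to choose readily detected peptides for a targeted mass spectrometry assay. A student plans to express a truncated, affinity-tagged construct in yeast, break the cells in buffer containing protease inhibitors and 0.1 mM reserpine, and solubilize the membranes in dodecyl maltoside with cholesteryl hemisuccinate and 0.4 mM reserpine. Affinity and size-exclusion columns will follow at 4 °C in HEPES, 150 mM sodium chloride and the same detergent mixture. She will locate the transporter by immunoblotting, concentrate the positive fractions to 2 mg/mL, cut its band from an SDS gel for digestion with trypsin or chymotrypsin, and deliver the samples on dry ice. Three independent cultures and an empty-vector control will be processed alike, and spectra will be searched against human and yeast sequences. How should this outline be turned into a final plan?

The protein will be denatured and digested, so most concerns about preserving a transporter have little force here. Reserpine is absent from the column buffers, and some VMAT2 might lose its ligand or unfold, but its sequence will be unchanged. Aggregation could reduce yield, although a gel band requires only micrograms. Dodecyl maltoside, cholesteryl hemisuccinate and salt could interfere with mass spectrometry, but electrophoresis and ordinary gel washing should remove them adequately.

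A band at the expected position could consist largely of a yeast protein, even where the immunoblot is positive. The design can resolve this, since the empty-vector sample reveals host background and the combined search assigns fragment spectra to human or yeast sequences. A peptide could also appear prominent through one fortunate digestion, which three independent cultures should expose. Trypsin will probably cover the membrane helices poorly, but chymotrypsin offers other cleavage sites, and a targeted assay needs only a few good peptides.

The remaining risk is that a strong, reproducible peptide belongs only to the recombinant protein. Peptides spanning the tag or a truncation boundary have no native counterpart, and those from the glycosylated luminal loop may have different masses in human material. These can be recognized from the sequence during ordinary peptide selection and give no reason to alter the purification. Deleted regions will simply go untested. How well the best candidates will perform in a complex human digest is uncertain, but that belongs to the colleagues' subsequent assay development.

The outline should go ahead as the final plan, with no added experimental steps. The samples should be accompanied by the exact construct sequence, marked with its tag, truncation boundaries and potential glycosylation sites, so that the recipients can choose consistently detected peptides that native VMAT2 should also yield.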